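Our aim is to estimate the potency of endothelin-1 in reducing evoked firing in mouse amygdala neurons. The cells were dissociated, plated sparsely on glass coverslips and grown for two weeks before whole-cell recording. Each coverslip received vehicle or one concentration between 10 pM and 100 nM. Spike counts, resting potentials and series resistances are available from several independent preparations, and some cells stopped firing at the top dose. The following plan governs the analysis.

Nanomolar endothelin-1 confounds recordings in acute slices, where it constricts embedded vessels and probably shifts the tissue. That is why slice work stays near 200 pM. These neurons grow dissociated on glass with no vessels around them, so that ceiling does not apply, and we will perform an ordinary concentration-response analysis over the full range.

Recordings will be included if series resistance remains within 15% of baseline, with the same health criteria applied at every dose. Cells that pass these checks and stop firing will be retained as zeros. Each cell's spike count at a fixed current step will be divided by its baseline count, then expressed relative to time-matched vehicle.

We will fit R = Bottom + (Top − Bottom) / (1 + (C / IC50)^h), where R is the normalized response, C is concentration and h is the Hill slope. Confidence intervals will account for cells sharing a coverslip and preparation. If the curve does not reach a lower plateau, we will report the IC50 as poorly constrained. Follow-up antagonist experiments will use a near-maximal concentration and include antagonist alone.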